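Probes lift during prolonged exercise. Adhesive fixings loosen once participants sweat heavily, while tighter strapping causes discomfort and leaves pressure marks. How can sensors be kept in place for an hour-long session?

Use adhesive on well-prepared skin to hold the probe, a light wrap to support it, and a separate anchor for the cable. Lifting usually starts with sweat creeping under an edge or the cable tugging, and tighter strapping cures neither.

- Prepare the skin before the warm-up. Shave beyond the taped area, wipe with alcohol and let it dry fully. Ask participants to skip moisturiser that day.

- Apply a liquid adhesive such as Mastisol or compound benzoin tincture around the site, keeping it off the sensing area, and let it turn tacky. This is likely to make the biggest difference, but ask about adhesive allergies first.

- Attach the probe with double-sided medical tape, then cover it with kinesiology tape or Hypafix extending 3 to 5 cm on all sides. These let sweat escape, whereas films trap it. Round the corners, leave the ends unstretched and allow 15 to 20 minutes for the bond to develop.

- Tape any cable down about 10 cm away, leaving a slack loop sufficient for the full movement.

- Add an elastic sleeve or one or two layers of cohesive bandage, black if the sensor is optical. Unroll the bandage first and apply it with the muscle contracted, so that a finger still slides underneath. A foam surround as thick as the probe spreads the load and reduces marks.

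Run a fan if the protocol allows, and trial the arrangement for a full hour on your heaviest sweater. Tape peeling from the skin calls for better preparation or a larger patch, while a probe shifting under intact tape needs more cable slack or a snugger surround. Outline the probe with a skin marker so that any movement shows.

If adhesives still fail or irritate, use compression shorts or a sleeve with a sewn pocket, a window for the sensor and a silicone gripper edge.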